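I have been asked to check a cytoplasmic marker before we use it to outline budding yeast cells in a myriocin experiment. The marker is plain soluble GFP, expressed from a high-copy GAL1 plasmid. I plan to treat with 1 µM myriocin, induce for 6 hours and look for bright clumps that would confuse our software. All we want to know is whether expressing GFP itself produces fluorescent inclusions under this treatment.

I should image soluble GFP with and without myriocin and count the cells with inclusions, using empty vector for background. Do I need membrane-anchored GFP too? I would if I were claiming an effect specific to α-synuclein. When sphingolipid synthesis is disrupted, overexpressed GFP with a short plasma membrane anchor forms inclusions in most yeast cells, and soluble GFP misses that response. But our marker has no anchor, and the question concerns GFP expression itself. Soluble GFP answers that directly, so I will go ahead as planned.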